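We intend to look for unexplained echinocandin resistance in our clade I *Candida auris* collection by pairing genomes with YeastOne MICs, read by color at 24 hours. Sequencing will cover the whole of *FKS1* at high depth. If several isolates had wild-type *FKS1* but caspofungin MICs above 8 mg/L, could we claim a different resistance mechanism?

People will ask about mutations outside the hot spots, but full coverage of the gene answers them.

Before explaining a surprising phenotype, ask whether you measured it directly. Assays that infer proliferation from metabolism can score arrested cells as growing, and a search for mismatches with genotype will collect exactly those errors. Your supposed result matches a known one: wild-type *C. auris* can make YeastOne's entire caspofungin row pink while its growth is inhibited. You could spend months seeking a gene for resistance that isn't there.

While the plates are at 24 hours, check the well bottoms of every all-pink caspofungin row. Regardless of color, record the lowest concentration giving about half the drug-free control's growth. Read anidulafungin and micafungin by color, where values above 0.25 mg/L would ordinarily suggest an *FKS1* mutation. A low growth endpoint with both drugs at or below that value points to the dye artifact. Since growth reading is subjective, confirm any remaining candidates by reference microdilution before proposing a mechanism.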